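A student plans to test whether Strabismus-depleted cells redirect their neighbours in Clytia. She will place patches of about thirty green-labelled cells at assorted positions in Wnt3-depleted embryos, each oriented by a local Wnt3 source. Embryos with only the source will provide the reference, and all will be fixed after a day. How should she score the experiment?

Her groups differ by an entire procedure as well as by the factor under test. Procedures have effects of their own, which such a comparison awards to the factor. Plant stem pieces shaken with solvent, for example, sometimes double their chromosomes, possibly from stress, inflating the apparent success of a doubling drug.

Here the procedure is grafting. A patch that fails to merge can act as an aboral pole and reorient distant cells, probably through strain or altered adhesion. She could thus report a Strabismus phenotype that surgery produced.

She should add control-morpholino grafts and score integration before polarity. Side views of cortical actin in uncompressed embryos will reveal protrusions that projections hide. Raised grafts, rosettes and smooth borders with elongated cells go into a separate group, whose frequency is reported per treatment.

Around the remaining grafts, she should measure each side separately. The limited evidence indicates that Strabismus loss reverses aboral neighbours while sparing oral and lateral ones, whereas a false pole is radial. She should also record each patch's distance from the Wnt3 source, and treat negative results close to it as uninformative.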